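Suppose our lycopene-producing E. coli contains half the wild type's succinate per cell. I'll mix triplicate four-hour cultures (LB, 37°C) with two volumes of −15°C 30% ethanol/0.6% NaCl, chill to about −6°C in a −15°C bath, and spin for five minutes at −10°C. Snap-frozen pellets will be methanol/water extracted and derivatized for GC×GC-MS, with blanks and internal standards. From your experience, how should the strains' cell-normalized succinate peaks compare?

A cell growing at 37°C first meets two volumes of liquid at −15°C. A rough heat balance puts the mixture near 2°C within seconds, or slightly higher with heat from diluting the ethanol. Its enzymes slow roughly tenfold or more, and further as the bath takes it to −6°C. Some turnover continues, but erasing a twofold difference would require substantial, strain-specific production or consumption in the cold. A modest shift is more plausible.

The cell then spends several minutes in about 20% ethanol, which keeps the suspension liquid while the salt limits osmotic shock. Some succinate could leak, but it is charged and crosses cold membranes poorly. Equal fractional losses cancel, and the wild type would have to retain only half as much of its pool as the producer to abolish the difference. Lycopene is unlikely to alter permeability that much.

Finally, the cell is frozen with a little spent medium, which may contain succinate. Threefold dilution and thorough draining limit this contribution, and a supernatant sample would show its size.

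The lycopene strain's cell-normalized succinate peak should therefore be roughly half the wild type's, after blank and internal-standard correction. The brief period just above freezing is unlikely to change that comparison.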